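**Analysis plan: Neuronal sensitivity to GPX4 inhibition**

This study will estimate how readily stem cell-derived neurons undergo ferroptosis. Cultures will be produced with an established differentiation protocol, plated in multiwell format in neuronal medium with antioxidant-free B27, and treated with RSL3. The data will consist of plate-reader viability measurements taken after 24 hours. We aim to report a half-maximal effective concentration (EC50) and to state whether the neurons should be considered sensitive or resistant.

The primary estimate and all working doses will come from cultures exchanged into medium without β-mercaptoethanol (BME), with drug dilutions prepared likewise. Antioxidant-free B27 alone is insufficient, because separately added BME can suppress RSL3 killing although the drug acts downstream of cysteine supply. All other ingredients will be reviewed for thiols and antioxidants.

Because this effect has not been consistent across laboratories, each differentiation will also supply a BME-containing arm, matched for density and remaining supplements. Analysis will proceed only if vehicle controls tolerate BME withdrawal.

Both arms will receive twofold dilutions spanning approximately 2 µM to less than 1 nM. Percent viability will equal 100 × (treated − blank) / (vehicle − blank), with medium-specific vehicle wells and cell-free blanks. Protection will be reported as EC50 with BME / EC50 without BME, or as a lower bound where protected cultures remain above half viability.

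Death will be classed as ferroptotic if 1 µM ferrostatin-1 rescues it and GFP-free cultures show BODIPY-C11 oxidation. Survival in BME will not count as evidence of intrinsic resistance.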